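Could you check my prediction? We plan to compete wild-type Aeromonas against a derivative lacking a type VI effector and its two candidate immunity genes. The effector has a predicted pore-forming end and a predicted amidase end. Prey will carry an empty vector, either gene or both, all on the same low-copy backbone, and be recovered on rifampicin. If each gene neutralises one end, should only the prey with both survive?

Plasmid burden is the obvious objection, but the shared backbone and empty-vector control largely deal with it. Look instead at the assumption that your test organism feels both halves of a double attack. Counting the defences a target needs only counts the threats to which that target is sensitive. Any other threat goes unrecorded, however reproducible the experiment.

Your prediction holds if the deleted Aeromonas is sensitive to both ends. If it tolerates the amidase, say, the gene against the pore-former will give complete protection. You might then decide that the effector has one toxin, or that one immunity protein blocks both. That pattern of protection is known for one Aeromonas effector with two working ends. Its cause and frequency are unknown, so I'd be ready for either outcome.

Self-competition can hide a whole toxin and immunity pair, because deleting immunity doesn't guarantee that kin will die from an active domain delivered to them. Build the same four prey versions in E. coli, after confirming that each domain harms it when expressed in the appropriate compartment, which for the amidase is the periplasm. Your wild-type attacker won't do, as its other effectors would kill E. coli regardless. Identify them, ideally by comparing wild-type and secretion-deficient secretomes, and delete them along with yours. Confirm that Hcp secretion persists and background killing is gone, then add back the full effector or each single-toxin truncation and verify secretion. In prey sensitive to both ends, each truncation should be blocked by its own gene, and the full effector only by the two together.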